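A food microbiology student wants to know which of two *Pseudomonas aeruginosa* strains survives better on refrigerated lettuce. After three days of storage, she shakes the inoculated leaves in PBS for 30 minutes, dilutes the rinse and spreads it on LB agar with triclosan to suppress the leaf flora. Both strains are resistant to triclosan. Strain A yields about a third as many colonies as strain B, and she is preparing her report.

**1. Has she shown that A survives worse?**

She has not. PBS exposure can keep living, resistant cells from forming colonies on LB-triclosan. The effect differs among strains and apparently with plating density.

**2. What should she change?**

She should plate the rinse on Vogel–Bonner minimal agar without triclosan, or rinse and dilute promptly in cold LB broth throughout.

**3. How can she verify this for lettuce, where it is untested?**

Pure cultures handled identically should give equal selective and plain LB counts, and uninoculated leaves should give negligible background.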